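How much does a result prove by agreeing with itself? Some attention tests score a person's bias toward whole shapes or details. The halves of one session agree, yet scores a week apart agree poorly, probably because a passing mental state colours both halves.

Likewise, antibody binding predictions can settle as more structural models are averaged, yet improve markedly when another program builds the models. One builder's structures possibly share errors. In both cases, the repeats leave an influential condition untouched.

**Exercise.**

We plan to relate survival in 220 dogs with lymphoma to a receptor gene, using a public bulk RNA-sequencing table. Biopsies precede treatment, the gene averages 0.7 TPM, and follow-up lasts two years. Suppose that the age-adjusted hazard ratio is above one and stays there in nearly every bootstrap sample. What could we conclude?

**Solution.** Every bootstrap sample inherits one processing pipeline, as the test halves share a session and the structures share a builder. The association may therefore look firmer than it is. In human tumours, two standard quantifications of a faint gene can correlate at only about 0.4, probably because read assignment rivals biological variation. In dogs, this is a suspicion to test.

For now, the conclusion applies to this table alone. Obtain a separately processed quantification, keeping the first as primary. Match the dogs, correlate their values, standardize each source, and fit identical Cox models. Report the agreement and both hazard ratios per standard deviation, calling the finding processing-sensitive if the conclusions differ.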